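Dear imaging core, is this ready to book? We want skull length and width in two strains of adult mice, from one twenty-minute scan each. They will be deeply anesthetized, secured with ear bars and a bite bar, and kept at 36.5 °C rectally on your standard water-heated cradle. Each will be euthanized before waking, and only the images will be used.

Head motion is the usual concern, and your restraint covers it. The warming also catches my eye, because supplying a whole body's lost heat through a small contact makes that contact much hotter than the core. On conventional cradles, a mouse's underside can reach 44–47 °C while its back stays near 35 °C. Sensory studies therefore need measurements over the pipes and often a warmed enclosure.

Your mice may well have hot bellies too. To mislead you, however, that heat would have to change what you measure, and twenty minutes of it cannot alter the dimensions of an adult skull. The animals also never wake, and supply no tissue. Book the standard cradle and regulate rectal temperature as planned.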